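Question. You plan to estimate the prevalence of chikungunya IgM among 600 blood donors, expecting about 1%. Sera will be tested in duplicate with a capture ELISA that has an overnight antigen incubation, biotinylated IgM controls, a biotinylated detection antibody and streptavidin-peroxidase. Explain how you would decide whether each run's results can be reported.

Model answer. The supplied controls already carry the label that samples must acquire through several reactions. Whenever a standard enters a process partway along, it is blind to failures in the stages it misses.

Here those stages are the binding of antigen and detection antibody. If either fails, the controls pass while positive donors read negative, and prevalence is underestimated, possibly as zero. Duplicates would agree, and at 1% an all-negative plate would surprise nobody.

I would therefore report negatives only when an independent, confirmed chikungunya IgM serum reads positive in the same run. It should be weak but consistently positive, since a strong one can conceal partial loss of sensitivity, and be accompanied by a negative serum. Each new lot would first face 8 to 10 known sera, from negative to strong. Any run that misses the weak positive would be rejected, whatever the kit controls show.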